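The pores in a common culture insert are 0.4 µm wide. Lipid released by cells on one side may never show up in cells on the other, although unfiltered medium transfers it. Possibly the lipid travels in packages too big for the holes.

In cellulose analysis, an hour in strong acid dissolves fine powders but can leave coarse clumps behind, probably because acid soaks into them slowly. Glucose then reads low. Both methods can report too little when passage is hindered, while working well on easier material.

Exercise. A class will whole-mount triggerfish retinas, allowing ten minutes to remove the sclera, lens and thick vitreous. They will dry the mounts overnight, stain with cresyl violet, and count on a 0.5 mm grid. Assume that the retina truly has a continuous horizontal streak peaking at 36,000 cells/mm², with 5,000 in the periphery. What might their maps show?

Solution. A brief dissection may leave a layer in the dye's path, and detection falls wherever such a layer is least penetrable. Remnant gel acts as the insert or the clump's exterior, and cleanly exposed retina behaves like the fine powder. Counts will err low under remnants. Longer soaking is advised for cellulose, but isn't an established cure here.

The analogy cannot say where gel remains. In these fish it can be most tenacious along the central meridian, over the streak itself. Poorly cleared mounts may therefore give the correct 5,000 peripherally, yet probably show disconnected patches, peaking at perhaps 12,000 to 18,000. A finer grid cannot recover unstained cells.

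The class should drop the time limit, remove the vitreous completely without scraping the cell layer, and recheck the centre. Before drawing contours or calculating acuity, they should compare meridian and peripheral staining, and replace any retina that is faint over the streak.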